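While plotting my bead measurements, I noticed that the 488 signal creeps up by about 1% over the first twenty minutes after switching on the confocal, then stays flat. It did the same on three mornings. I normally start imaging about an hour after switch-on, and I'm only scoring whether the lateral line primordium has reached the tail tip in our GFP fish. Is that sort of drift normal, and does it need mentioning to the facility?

Yes, that's normal, and it doesn't need reporting. Lasers, the optics that control their power, and detectors all settle as they warm up, and a 1% rise that levels off after twenty minutes is very good behaviour. Seeing the same pattern on three mornings is just what you'd expect from warm-up.

It won't affect your experiment either. You start about forty minutes after it has settled, and you're scoring the position of the primordium, which a 1% change in brightness couldn't alter. You could image straight after switch-on for this purpose.

It would be worth telling the facility if you later saw any of these:

- The signal keeps drifting after the first hour.
- It jumps or flickers by several percent between frames.
- The same beads become steadily dimmer over weeks at identical settings, and a fresh field is dim too.

Keep the plot as a baseline, and carry on with your usual routine.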